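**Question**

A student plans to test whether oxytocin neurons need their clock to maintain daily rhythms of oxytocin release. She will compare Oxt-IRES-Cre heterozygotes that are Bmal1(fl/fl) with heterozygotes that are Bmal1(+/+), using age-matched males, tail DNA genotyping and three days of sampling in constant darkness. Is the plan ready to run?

**Model answer**

Side effects of Cre are the obvious worry, but both groups carry the same insertion. The weaker point is that every target cell is assumed to be reached. Missed cells distort conclusions and can maintain normal function. In developing cortex, small tracer injections miss the earliest-born neurons, which are then wrongly classed by their lack of label. Here, neurons that escaped deletion would be counted as clockless, and their output could conceal a real requirement.

That suspicion comes from Crh-IRES-Cre, where one copy can leave paraventricular BMAL1 and corticosterone rhythms intact, presumably through incomplete recombination, and two remove the protein. Findings differ among labs, so she should first co-stain oxytocin and BMAL1 at both Cre doses. If only two copies work, and Oxt remains functional, she should breed Cre/Cre; Bmal1(fl/fl) knockouts and verify that Cre/Cre; Bmal1(+/+) controls are normal.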